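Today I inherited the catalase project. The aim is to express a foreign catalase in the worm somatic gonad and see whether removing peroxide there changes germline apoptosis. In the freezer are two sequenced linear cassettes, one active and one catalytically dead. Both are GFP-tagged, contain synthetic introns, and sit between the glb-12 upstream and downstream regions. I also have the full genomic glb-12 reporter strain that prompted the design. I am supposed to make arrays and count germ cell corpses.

The reporter behind this design contains the whole gene, whereas my cassettes keep only its flanks. That matters, because glb-12 needs its native introns for somatic gonad expression, and the synthetic ones will not cover for them. If I inject what I have, unchanged corpse counts might only mean that the catalase was never made there.

I can avoid rebuilding anything. I will amplify intron 1, introns 2 plus 3, and intron 4 from genomic DNA and purify the three products. Each goes in at 2–6 ng/µL, with the enzyme cassette at 25 ng/µL and myo-2p::mCherry at 2.5 ng/µL. The dead enzyme needs the fragments too, or it would be no control at all.

Presumably everything joins into one array, but that is unproven, and I have no figure for how much expression to expect. I will therefore look for somatic gonad GFP in at least ten animals from several lines, against the genomic reporter and lines injected without fragments. Corpse counting can start once I see the enzyme in the right tissue.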